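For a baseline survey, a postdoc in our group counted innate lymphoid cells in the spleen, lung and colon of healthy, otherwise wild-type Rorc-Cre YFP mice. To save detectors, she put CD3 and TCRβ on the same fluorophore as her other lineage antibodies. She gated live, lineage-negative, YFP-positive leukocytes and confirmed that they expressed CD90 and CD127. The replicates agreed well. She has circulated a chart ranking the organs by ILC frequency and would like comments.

The detail that matters is that a single shared dump channel is all that separates her ILCs from a huge pool of YFP-positive T cells. In these mice, αβ T cells are fate-labelled as well. Those that turn down their receptor also turn down CD3, and a crowded channel makes such dim cells difficult to distinguish from negatives.

Her checks offer no protection. T cells express CD90 and CD127, and a systematic leak will repeat from mouse to mouse. Roughly two-fifths to four-fifths of this kind of gate can be T cells, and the proportion differs between organs, so even her ranking may be wrong.

I recommend that she prepare new samples as follows.

1. She should stain CD5 on a fluorophore of its own, alongside CD3 and TCRβ. It remains bright on T cells that have little receptor left on the surface.
2. She should rebuild the gate as live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative and YFP-positive.
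3. She should view CD5 inside it and retain the negative cells, positioning the line with a fluorescence-minus-one control and T cells from the same tube.
4. She should determine f, the CD5-positive fraction, for every organ of every mouse, and chart apparent frequency × (1 − f).
5. She should present the CD5 plots beside the chart.

The range I quoted has a narrow evidence base and must not be used as a correction. To confirm what she is removing, she can sort both CD5 fractions and compare their Trac and Trdc transcripts by quantitative PCR with αβ T cells, γδ T cells and non-T cells. This can support T cell identity without proving rearrangement. RAG-deficient reporter mice provide another check, since their gate should lack CD5-positive cells.

Meanwhile, the present chart should read "lineage-negative YFP-positive cells", with a note that many may be T cells. Even after cleanup, calling them ILC3s would require RORγt staining.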